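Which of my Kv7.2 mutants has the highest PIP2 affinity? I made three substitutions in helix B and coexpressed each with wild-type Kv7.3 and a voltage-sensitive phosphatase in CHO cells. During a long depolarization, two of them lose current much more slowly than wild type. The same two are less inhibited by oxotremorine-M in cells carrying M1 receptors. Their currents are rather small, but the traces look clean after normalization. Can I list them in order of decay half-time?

The small currents are the clue. A channel with high PIP2 affinity should be well activated at rest, so yours may actually need more lipid. If a mutation slows PIP2 exchange in both directions, the current can lag behind both phosphatase and receptor action, and your list could come out backwards.

Transfect each construct with and without the PIP2-synthesizing kinase PIP5K, holding channel DNA and subunit ratio constant. Measure pA/pF at +40 mV and calculate F = mean density with PIP5K / mean density without it. Larger F suggests lower apparent affinity. Bootstrap the differences, including those from wild-type Kv7.2/7.3, and leave unresolved pairs tied.

If surface expression is normal and PIP5K lifts the small currents to wild-type levels, the evidence favors an increased PIP2 requirement. Set partly rescued mutants aside, since they may have other defects. Report your half-times separately as kinetics.

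Evidence for this reversal is limited to one residue, and slow exchange is a hypothesis, so check the ranking with diC8-PIP2 concentration-response curves in excised patches.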